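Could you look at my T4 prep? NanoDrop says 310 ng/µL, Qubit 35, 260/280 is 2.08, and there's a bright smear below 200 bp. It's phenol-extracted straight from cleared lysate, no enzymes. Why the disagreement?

Most of the gap is almost certainly host RNA. NanoDrop counts all nucleic acids, while Qubit's dsDNA assay largely ignores RNA, and both the ratio and smear fit. The 35 ng/µL is probably low too, since T4's glucosylated hydroxymethylcytosine appears to interfere with the dye.

1. Treat an aliquot with 100 µg/mL DNase-free RNase A for 30 minutes at 37 °C and run it beside untreated DNA.
2. If the smear disappears, treat the rest, re-extract and ethanol precipitate. Leftover nucleotides can still inflate NanoDrop readings.
3. If it persists, it's probably degraded host DNA, which a 0.5× SPRI bead cleanup removes.

Once the prep is clean, use the new NanoDrop reading, even if Qubit stays about threefold lower.

Next time, give the lysate 10 µg/mL each of DNase I and RNase A, with magnesium and calcium, for an hour at 37 °C. Capsids protect the phage DNA. Add 20 mM EDTA before proteinase K and phenol.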